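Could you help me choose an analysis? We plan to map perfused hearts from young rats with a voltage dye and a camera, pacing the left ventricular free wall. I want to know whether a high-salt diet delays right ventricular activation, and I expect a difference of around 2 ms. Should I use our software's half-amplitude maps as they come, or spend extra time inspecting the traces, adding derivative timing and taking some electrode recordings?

Inspect the traces, and add derivative timing and electrodes. In mouse hearts stained with di-8-ANEPPS, paced from the left ventricle and recorded through contact fibers, right ventricular upstrokes often rise quickly and then creep to their peak. The creep adds amplitude and postpones the halfway crossing. Half-amplitude times at those sites average about 2 ms late, which is as large as your expected effect. For rats under a camera, treat this as a risk to check, without borrowing that number.

Use a fast dye and your highest usable frame rate, since long frames can merge the phases. In both diet groups, mark every site with a two-phase upstroke. Then time all sites at the peak of the Savitzky–Golay derivative, which picks out the initial fast rise, and compare the maps. If half-amplitude times fall later only at marked sites, that portion of the delay comes from the criterion.

Record unipolar electrograms at matching positions and time their steepest downstroke. Report both optical timings, and credit the diet with a conduction delay at marked sites only if the electrodes show it too.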